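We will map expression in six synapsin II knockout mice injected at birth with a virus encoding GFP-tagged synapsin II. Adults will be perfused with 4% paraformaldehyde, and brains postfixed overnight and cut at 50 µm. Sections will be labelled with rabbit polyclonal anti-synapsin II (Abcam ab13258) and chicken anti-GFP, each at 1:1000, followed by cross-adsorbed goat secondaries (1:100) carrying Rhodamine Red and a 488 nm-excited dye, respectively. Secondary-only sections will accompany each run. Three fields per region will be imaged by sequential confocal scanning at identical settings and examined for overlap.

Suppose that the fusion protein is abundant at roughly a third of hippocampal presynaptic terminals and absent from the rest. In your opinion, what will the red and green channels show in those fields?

Let's follow the protein from the virus to the image. A transduced neuron makes GFP and synapsin II as one chain, which travels down the axon and gathers on synaptic vesicle clusters. Some may remain in cell bodies, and cleavage could release a little diffuse GFP, but we are told that the fusion is abundant at terminals. Paraformaldehyde fixes it there, and the knockout supplies no native synapsin II, so both antibodies have the same intended target.

Next we ask where else the rabbit antibody could go. Synapsins I and III remain and share conserved domains with synapsin II, and synapsin I occupies nearly all terminals. Strong cross-reaction would therefore turn the GFP-negative two thirds red, and secondary-only sections would not reveal it. However, the synapsins also have divergent regions that allow selective antibodies, and nothing here suggests that this one targets a shared sequence. To change the picture, off-target binding at 1:1000 would have to rival the signal from an abundant intended antigen. Faint background is more likely. An uninjected knockout section would check this directly, and the GFP-negative terminals already give us a useful internal comparison.

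Then we follow the labels into the tissue and the light back out. Antibodies may reach the middle of a 50 µm section less well, while surviving GFP fluoresces throughout, so deep planes could look greener. With ordinary permeabilization and imaging near the surface, that is minor. Cross-adsorbed secondaries and sequential scanning leave little opportunity for false overlap.

We should therefore see bright, largely coincident red and green puncta at roughly a third of hippocampal terminals, appearing yellow when merged, with the rest near background in both channels. The fraction will vary between fields and layers, and the intensities need not match, but both channels should map the same restored synapsin II.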